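Nanopore sequencing of positive blood cultures is meant to identify microbes quickly. Stripping out human cells first seems helpful, but can yield impure DNA that rapidly disables the pores, probably through carried-over contaminants. Direct extraction with an inhibitor-removal kit is the safer default. The general point is that a detector responds to everything delivered with the target.

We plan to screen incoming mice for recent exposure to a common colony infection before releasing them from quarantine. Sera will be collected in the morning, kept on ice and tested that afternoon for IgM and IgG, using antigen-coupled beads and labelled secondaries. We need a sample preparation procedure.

Release depends on negatives from crude samples, whose other contents can disable detection and erase small signals. Antibody is our equivalent of the microbial DNA, and complement of the contaminant. A recently exposed mouse could therefore be cleared wrongly. Unlike carryover, complement is native to the sample, so we must add a step.

Fresh serum's complement can depress signals two- to tenfold without making strong controls negative. Dilution can recover abundant IgG but is unreliable for scarce IgM. Experience varies between labs, so validate locally.

1. Split known weak positives and about 25 negative sera.
2. Heat one portion at 56°C for 30 minutes, once only.
3. Run both portions in twofold dilutions from 1:20 to 1:160.
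4. Set cutoffs at the negative mean plus three standard deviations for each isotype, treatment and dilution.
5. If heating improves separation, heat all quarantine sera, starting at 1:20 and using the heated cutoffs.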